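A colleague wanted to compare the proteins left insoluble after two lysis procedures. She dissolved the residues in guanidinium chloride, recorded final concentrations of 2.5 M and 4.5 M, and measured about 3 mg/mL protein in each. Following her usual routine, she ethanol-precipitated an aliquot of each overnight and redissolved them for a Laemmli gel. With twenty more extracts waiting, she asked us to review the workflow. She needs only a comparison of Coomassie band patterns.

Her cleanup is legitimate, but it costs time and may be unnecessary for this question. People do it because guanidinium forms an insoluble salt with dodecyl sulfate and interferes with stacking. Yet extracts at about 3 M can resolve even with solid material in the wells, probably because enough SDS-coated protein moves into the gel early. Simply skipping cleanup would leave the obstruction and excess salt in place, so she should change the run as follows.

1. Equalize the extracts at 3 M so that neighboring lanes behave alike. A volume V at molarity C needs V(3 − C)/5 of 8 M stock if it is below target, or V(C/3 − 1) of water if above. Thus 40 µL at 2.5 M takes 4 µL of stock, and 40 µL at 4.5 M takes 20 µL of water.
2. Recalculate the protein concentrations to match the loads.
3. Add one part 5× Laemmli buffer to four parts extract, boil, and load without delay.
4. Apply 80 V until precipitate is visible in the wells and the dye front is inside the stacking gel. Rinsing before both have happened risks washing out the sample.
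5. Turn off the power, flush each well, and refill the gel compartment with fresh running buffer after discarding the old.
6. Complete the run and stain with Coomassie.

She should see even lane widths and distinct bands from top to bottom. Distortion calls for rechecking the salt and loading less volume. Faintness calls for checking protein input and flushing slightly later. Ethanol precipitation remains the fallback for stubborn or dilute samples.

Support for this shortcut is thin, and its recovery relative to cleanup is unknown. Before committing all twenty extracts, she should run a known mixture with and without guanidinium, several lanes apart, and look for losses or shifted bands.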